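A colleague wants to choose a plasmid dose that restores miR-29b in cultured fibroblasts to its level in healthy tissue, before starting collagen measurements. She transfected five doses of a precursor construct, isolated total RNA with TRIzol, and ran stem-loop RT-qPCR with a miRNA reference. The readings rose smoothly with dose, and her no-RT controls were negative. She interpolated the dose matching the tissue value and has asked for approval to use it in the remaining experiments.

The dose cannot be approved yet, because the curve may partly measure the plasmid itself. Precursor-encoding DNA persists in TRIzol preparations and is detectable by stem-loop assays, including probe-based ones. It would also rise smoothly with dose. Her negative controls do not settle this, since the DNA signal largely arises through reverse transcription. She could choose too little plasmid and wrongly conclude that restoring miR-29b leaves collagen unchanged.

She should rebuild the curve from digested RNA, including the tissue benchmark. Each 20 µL digest takes 5 µg RNA, 4 units of RNase-free DNase I, 1× buffer and 40 units of RNase inhibitor. One hour at 37°C is followed by EDTA to 5 mM, 75°C for 10 minutes, chilling and requantification.

Reverse transcribing 10 ng each of treated and mock-treated aliquots gives the inflation, approximately 2^(ΔCt treated − ΔCt mock), where ΔCt is target minus reference. One correction factor may not fit every dose. Because evidence spans few assays, she should test pure plasmid with and without DNase too. She can then interpolate from the treated curve.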